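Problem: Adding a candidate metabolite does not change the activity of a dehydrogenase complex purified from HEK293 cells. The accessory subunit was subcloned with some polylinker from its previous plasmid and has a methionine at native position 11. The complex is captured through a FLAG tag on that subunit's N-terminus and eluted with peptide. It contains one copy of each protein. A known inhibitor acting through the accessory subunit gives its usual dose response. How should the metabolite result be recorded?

Record no detectable effect over the concentrations tested, after the usual replicates and a check of the metabolite stock. Leftover cloning bases are a concern when an untagged subunit is recovered through its partner, because a chain started at an internal methionine can copurify while lacking regulatory function. Here, capture depends on the subunit's own N-terminal tag. Any chain starting at methionine 11 would lack that tag, and its complex would wash away. The known inhibitor also shows that regulation works. This result calls for neither recloning nor a deletion control.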